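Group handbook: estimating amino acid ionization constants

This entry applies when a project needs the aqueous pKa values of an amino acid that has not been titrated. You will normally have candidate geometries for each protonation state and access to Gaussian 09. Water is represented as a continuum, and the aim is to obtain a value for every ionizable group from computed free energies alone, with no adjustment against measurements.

1. Optimize the lowest conformer of each state in solution, for example with IEF-PCM/6-31+G*, and obtain thermal corrections there. Zwitterions often do not survive gas-phase optimization.

2. Switch to D-PCM with escaped-charge compensation for the final energies. This is the decisive choice. Electron density spills beyond the cavity, particularly in anions and zwitterions, and PCM variants treat it differently. The familiar IEF-PCM can leave pKa values about two units high with our cavities, and switching typically cuts the error by half a unit to one unit. Use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section.

3. Find the compensation in the output, along with the cavitation, dispersion and repulsion terms. Without compensation, D-PCM loses its advantage.

4. Leave the cavity and basis alone. A tighter cavity with a different surface can shift results by many units. Larger bases tend to push values upward, probably because UAKS radii were calibrated with small ones.

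5. Put water and hydronium through the same procedure. Experimental solvation energies may upset the cancellation of errors.

6. Add the thermal corrections and evaluate ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with everything at 1 M. Then pKa = ΔG/1.364 − 1.74, where the last term accounts for the concentration of water.

7. Test the setup on water autoionization, using pKw = ΔG/1.364 − 3.48. A correct setup should give about 15–16, although experiment gives 14.

8. Inspect signed errors by group for known amino acids, to distinguish offset from scatter. Allow roughly one unit for backbone carboxyls, two for amino groups and three for side chains.

Support for these settings comes only from the compound family used to choose them, so compare variants on known analogues before trying other chemistry. If you fit an offset, IEF-PCM or CPCM may serve equally well or better.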